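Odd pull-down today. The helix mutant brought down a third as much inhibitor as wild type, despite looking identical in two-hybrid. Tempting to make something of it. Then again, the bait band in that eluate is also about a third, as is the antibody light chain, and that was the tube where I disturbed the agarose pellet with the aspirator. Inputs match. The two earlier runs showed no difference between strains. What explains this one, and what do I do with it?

I almost certainly aspirated about two thirds of the beads. The light chain comes from the antibody on the resin, so it reports bead recovery whatever the mutant does. Light chain, bait and inhibitor all fell by the same factor, leaving inhibitor per bait unchanged. That agrees with both earlier runs and the two-hybrid, so there is nothing here to suggest weaker binding.

I'll quantify the bands from an unsaturated exposure, divide inhibitor by bait in each lane, and record the result with "pellet disturbed during aspiration" beside it. The blot stays in the notebook, but the conclusion rests on the two clean runs. I only need to repeat it if I want a third clean replicate or a figure.

Next time I'll spin at about 1,000 g for a minute, leave 50 µl above the pellet at each wash, and remove the last of it by hand with a gel-loading tip. Using at least 20 µl of settled resin makes the pellet easier to see, and magnetic beads are an option if it keeps happening.

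For now, the mutant shows no detectable binding defect under these conditions. If I later need to exclude a modest affinity change, I'll titrate the inhibitor, since a saturating amount could hide one.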